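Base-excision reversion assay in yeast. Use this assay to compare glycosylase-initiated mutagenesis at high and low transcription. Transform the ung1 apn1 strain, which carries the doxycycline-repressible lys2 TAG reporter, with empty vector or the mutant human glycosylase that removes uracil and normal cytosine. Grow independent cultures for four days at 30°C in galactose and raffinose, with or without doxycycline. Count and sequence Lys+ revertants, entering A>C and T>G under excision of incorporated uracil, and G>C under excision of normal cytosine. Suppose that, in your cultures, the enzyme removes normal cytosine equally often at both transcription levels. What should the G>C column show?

The cytosine scored in this column lies opposite the G of TAG, and it can be lost in two ways. The enzyme can remove it directly, or it can first deaminate to uracil, which the enzyme also removes. Either route leaves an abasic site, where Rev1-dependent insertion of C gives TAC, so sequencing cannot separate them.

For the second route to matter, deamination would have to rival direct excision. In duplex DNA at 30°C, a given cytosine deaminates roughly once in a billion to a hundred million cell generations, and only some of the resulting abasic sites become mutations. An induced glycosylase that attacks normal cytosine is a strong mutator and should far exceed that supply. Single-stranded DNA deaminates faster, but transcription mainly exposes the nontranscribed strand, which carries the G. This cytosine is on the template strand and stays largely paired. Deamination is therefore a minor contribution.

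With equal excision, and comparable repair and bypass of the resulting sites, the G>C column should show about the same rate with and without doxycycline, well above the empty-vector rate in both conditions. Enter it as a rate, multiplying the total Lys+ rate by the fraction of sequenced revertants that are G>C. If high transcription increases uracil incorporation, A>C and T>G will rise, and G>C will make up a smaller share of the revertants even though its own rate has held steady.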